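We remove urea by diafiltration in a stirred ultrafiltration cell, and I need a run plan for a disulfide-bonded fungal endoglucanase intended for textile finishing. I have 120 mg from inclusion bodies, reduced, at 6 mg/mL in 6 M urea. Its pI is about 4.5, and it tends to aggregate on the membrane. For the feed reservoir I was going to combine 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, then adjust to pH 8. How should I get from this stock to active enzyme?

The most important change is to hold off on that last adjustment. Arginine free base drives your phosphate to about pH 10–10.5. There your enzyme should be more negatively charged and exchange disulfides faster, so acidifying the feed could take away much of the additive's value. The evidence is a qualitative observation on a different enzyme, so pilot it first.

1. Make the phosphate and NaCl at pH 8.0. Then stir in 8.71 g/L arginine, chill, and write down the pH. Add no acid to this main stock.
2. Withdraw two portions and lower them to pH 9 and pH 8 with HCl. If you can spare protein, also prepare arginine-free carbonate at the main stock's pH to test alkalinity alone.
3. For each condition, stir 0.5 mL of protein on ice. Slowly add 0.5 mL of 2 M urea, 1 mL of 1 M urea, then 2 mL of 1 M urea, all freshly made in that condition's buffer. Urea falls to 4, 2.5 and 1.75 M.
4. Add 2 mL of urea-free buffer containing 0.2 M arginine, giving 0.5 mg/mL protein. Titrate this addition only for the pH 9 and 8 samples, and use plain carbonate for the control.
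5. Diafilter each sample cold at constant volume with about five volumes of its own feed. Stir gently, and match the timing across conditions, allowing about a day for exchange and folding. Avoid longer holds, because high pH encourages deamidation, disulfide damage and carbamylation by urea.
6. Read turbidity at 340 nm, centrifuge, and measure soluble protein. Assay every supernatant at the same pH, and check for linked oligomers on a non-reducing gel.
7. Process the remaining stock in whichever feed recovered the most total activity. Clarity alone can conceal misfolding.
8. After folding, confirm that an aliquot stays soluble and active in your storage buffer before switching the reservoir over.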